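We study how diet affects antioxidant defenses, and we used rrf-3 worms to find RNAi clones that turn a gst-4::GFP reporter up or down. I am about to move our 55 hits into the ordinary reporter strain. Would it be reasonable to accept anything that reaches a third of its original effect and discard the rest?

That rule would discard any strong opposite response. Expect many smaller effects, but allow separately for a few reversals. Run both strains together, calculate log2(knockdown / own-strain vector control), and test two-sidedly. Independently repeat clones whose confidence intervals fall on opposite sides of zero. Then dilute those clones with vector bacteria in rrf-3. If the ordinary strain's direction appears, knockdown depth is the likely cause. Otherwise, compare tissue-restricted knockdowns, including neurons, which enhanced RNAi reaches more readily. Evidence for reversals is limited to another assay, so let your retest establish their frequency.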